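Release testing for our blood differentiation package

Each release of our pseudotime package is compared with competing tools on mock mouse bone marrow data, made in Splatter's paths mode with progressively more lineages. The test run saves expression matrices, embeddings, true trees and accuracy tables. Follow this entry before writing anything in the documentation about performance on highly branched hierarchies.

1. Measure shortcuts first, because added Splatter branches often land near unrelated ones, distorting rankings. In normalized data and every embedding, divide neighbour edges between non-adjoining branches by all neighbour edges. Confirm visually, as this ratio lacks validation.
2. Chart the ratio against lineage number and base claims on levels where it stays low. Winning elsewhere may show only tolerance of overlap, so tabulate those results apart.
3. Rerun with PROSSTT, screened identically and with constant cells per branch. Claim superiority only if it holds on cleanly separated trees from both generators.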